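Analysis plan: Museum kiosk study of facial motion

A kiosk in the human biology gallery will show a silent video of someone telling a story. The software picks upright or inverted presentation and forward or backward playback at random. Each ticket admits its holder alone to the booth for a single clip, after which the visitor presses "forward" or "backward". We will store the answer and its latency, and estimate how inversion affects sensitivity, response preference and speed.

A judgment of playback direction can absorb other things that make a clip look normal or odd. When one person meets upright and inverted faces in a shuffled series, orientation may become a cue for the answer, and switching may add time. Such a series calls for counterbalanced orientation blocks.

Our visitors each judge one clip. They never switch and have no second orientation to pair with the other button, so we will keep simple randomization and the standard analysis.

For each orientation, we will pool visitors to obtain H, the share of forward clips called "forward", and F, the share of backward clips called "forward". With z as the inverse cumulative normal, we will calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. These describe the population of visitors, since one answer cannot characterize an individual.

We will bootstrap visitors to obtain intervals for both orientation differences and for each c, where negative values indicate a "forward" preference. Log latencies will be regressed on orientation and direction. Differences will be reported as effects of inversion.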